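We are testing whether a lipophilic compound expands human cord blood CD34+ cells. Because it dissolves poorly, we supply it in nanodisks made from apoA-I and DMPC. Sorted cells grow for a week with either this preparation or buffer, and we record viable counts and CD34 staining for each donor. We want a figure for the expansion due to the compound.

Start with what each well receives. Buffer wells yield B cells. Disks multiply that yield by a factor d, and the compound multiplies it by a further factor c. Treated wells therefore yield L = B × d × c, and L/B measures the compound only if d is one.

That cannot be assumed. In cultures of sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells, cargo-free disks can raise both total and absolute LSK numbers without detectable β-catenin stabilization. HDL's suppression of progenitors in vivo or under LDL stimulation does not predict its effect alone in culture. The mouse evidence is thin, and human cells could respond in either direction.

To find d, repeat the cultures with a third arm of empty disks, matching lipid composition, lipid and apoA-I dose, residual detergent and feeding. Its yield is E = B × d, so d = E/B and c = L/E.

Calculate both ratios within each donor, for total viable cells and for CD34+ number (viable count × CD34+ fraction). Use paired comparisons across donors, and report L/E as the compound's added effect.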